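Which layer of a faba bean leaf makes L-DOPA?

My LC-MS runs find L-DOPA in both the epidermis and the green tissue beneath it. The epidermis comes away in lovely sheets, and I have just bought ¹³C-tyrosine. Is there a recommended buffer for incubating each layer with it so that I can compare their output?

Best answer: An extract shows only the product that a tissue still holds, and a detached layer may hold very little. Lupin epidermis is a major alkaloid producer, yet a few hours in medium leave it almost empty. That may not carry over to faba bean, but check unlabeled L-DOPA in your sheets before and after soaking before you trust any buffer.

I would put the tyrosine into whole cut leaves through their stalks, alongside unlabeled controls. Take at least three leaves per time at several points across a day, including zero and early ones. Pull off the epidermis as you harvest, and freeze both parts immediately.

For each part, plot labeled L-DOPA, normalized to mass and an internal standard, and also 100 × labeled / (labeled + unlabeled). Your best candidate climbs first on both plots, bearing in mind that big existing pools depress percentages. Measure labeled tyrosine too, in case that layer was simply better fed. Finally, get independent support, such as mass spectrometry imaging at early times, because rapidly imported product can look locally made.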